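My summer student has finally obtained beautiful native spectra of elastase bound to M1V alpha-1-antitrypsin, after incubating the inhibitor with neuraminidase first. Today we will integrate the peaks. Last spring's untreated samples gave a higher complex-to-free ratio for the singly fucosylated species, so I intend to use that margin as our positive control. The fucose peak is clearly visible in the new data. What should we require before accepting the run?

That control would make you reject a good run. Once M1V is desialylated, expect its singly fucosylated and non-fucosylated species to give equal ratios. The fucose is still visible, but it seems to need the sialylated tips to promote complex formation.

Calculate F by dividing the fucosylated species' complex/free ratio by that of its matching partner. Across three independent preparations, require F and its uncertainty to lie within your tolerance of one. Run undigested protein alongside at the same elastase dose, and apply last spring's margin only there.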